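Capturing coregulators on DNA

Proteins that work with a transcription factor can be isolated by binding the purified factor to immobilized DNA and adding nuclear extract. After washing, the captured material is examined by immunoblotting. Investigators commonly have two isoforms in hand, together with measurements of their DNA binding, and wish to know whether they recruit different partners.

Recruitment does not always increase with the amount of factor supplied. It may crest and decline before the DNA's nominal capacity is reached, even when unbound factor is withdrawn before extract is added. Since isoforms with comparable DNA binding can crest at inputs several-fold apart, saturating or equal loading can misrank them. The decline is documented only narrowly, and each new factor, template or extract needs its own test.

Inputs are therefore calibrated on an established coactivator of both isoforms, preferably one outside the comparison. With all other conditions final, each isoform is taken through the complete assay in twofold increments, for example from 0.06 to 4 µg, beside a no-factor control. The lowest input giving near-maximal recovery above that control is adopted, whether or not the isoforms match. The range is extended if an extreme performs best, and a second coactivator confirms the selection.

The isoforms are then compared on one gel, using three independent pulldowns. Absolute recovery is reported alongside (coregulator signal − no-factor signal) / factor retained after the final wash. This ratio can itself vary with dose, so differences require confirmation at nearby inputs and in cells.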